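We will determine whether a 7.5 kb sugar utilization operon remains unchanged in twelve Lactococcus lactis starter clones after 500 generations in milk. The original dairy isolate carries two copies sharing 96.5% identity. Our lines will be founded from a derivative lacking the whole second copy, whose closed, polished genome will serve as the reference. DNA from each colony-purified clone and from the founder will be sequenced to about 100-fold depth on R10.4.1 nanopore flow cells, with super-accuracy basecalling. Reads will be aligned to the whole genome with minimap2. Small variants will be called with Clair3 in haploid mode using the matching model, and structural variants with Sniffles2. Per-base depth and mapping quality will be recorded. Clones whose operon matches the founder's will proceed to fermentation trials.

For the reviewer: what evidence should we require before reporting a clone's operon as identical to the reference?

Two copies at 96.5% identity could complicate read assignment and exchange sequence by gene conversion, but neither concern applies to these lines. The founder lacks the entire second copy, and its own closed genome is the reference. Long reads aligned to that whole genome should place the operon unambiguously. Colony purification also makes haploid calling appropriate, since the claim concerns each clone and not its source population.

Native lactococcal DNA can carry methylation from restriction and modification systems, which alters the nanopore signal and can cause recurring miscalls, often on one strand. Long homopolymers are another weak point. However, the founder is being sequenced by the same method, so most such errors should appear there too. At 100-fold depth with this chemistry and a matching model, I expect few ambiguous positions, if any.

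The more relevant limitation is that an empty variant list can mean either a match or insufficient evidence to make a call. The proposal already records the depth and mapping quality needed to tell these apart. Insertion sequence movement, amplification and loss of the operon are also plausible over 500 generations in milk, and could escape a small variant caller. Sniffles2 and the depth profile should reveal them, particularly as 7.5 kb is short enough for individual reads to cross the whole region.

I would therefore report an operon as identical when every position, including the promoter, is covered by confidently mapped reads, with about 30 as a reasonable minimum, and neither caller finds a supported difference. Depth should be consistent with the surrounding sequence and the founder's profile, and reads should run through the operon into both expected flanks. The founder should meet the same standard. Any position with inadequate coverage or an ambiguous call should be reported as unresolved.

All of this evidence comes from the planned data, and I am confident that it is sufficient for the claim. The work should proceed as proposed, without a second sequencing method.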